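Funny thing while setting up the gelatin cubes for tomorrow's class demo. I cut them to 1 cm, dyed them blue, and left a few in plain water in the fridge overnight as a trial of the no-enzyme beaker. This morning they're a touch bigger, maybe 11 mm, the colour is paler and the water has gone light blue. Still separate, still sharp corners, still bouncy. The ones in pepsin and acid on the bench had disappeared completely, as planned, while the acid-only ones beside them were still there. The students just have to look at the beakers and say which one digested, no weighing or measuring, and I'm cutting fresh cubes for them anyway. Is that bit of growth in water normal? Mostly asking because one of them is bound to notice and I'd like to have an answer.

Yes, that's completely normal. Gelatin is a loose network of protein chains, and in cold water it soaks up a little more liquid while staying in one piece. Going from 10 to 11 mm overnight is just the sort of change you'd expect. The colour fades because the small dye molecules diffuse out into the water, which needs no digestion at all.

For the student who notices, you could say: "Gelatin is like a net. Water can move in and plump it up, and dye can leak out through the holes, but the net is still there. Pepsin cuts the strings, so the cube falls apart." If they're keen, have them work out that 10% more on each side means about a third more volume.

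Your trial worked, and the surviving acid-only cubes show that it took the enzyme to make the others disappear. Tomorrow, stand all three beakers together somewhere cool, away from sun and radiators, since gelatin softens and then melts as it approaches 30 to 35 °C. Ask the class to look for where the cubes have gone, as the liquid will turn blue in every beaker.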